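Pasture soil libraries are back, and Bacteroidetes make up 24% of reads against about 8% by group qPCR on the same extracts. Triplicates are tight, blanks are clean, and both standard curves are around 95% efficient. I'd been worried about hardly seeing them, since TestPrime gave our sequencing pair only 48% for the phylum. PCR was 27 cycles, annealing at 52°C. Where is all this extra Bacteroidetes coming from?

My bet is that the sequencing PCR is inflating them. TestPrime's 48% counts database sequences and doesn't reliably predict even the direction of bias. Your dominant taxa may match well, and 52°C tolerates some mismatches.

1. Bacteroidetes gain share whenever they amplify better than the community average. Check Acidobacteria, Actinobacteria and Verrucomicrobia too, comparing weighted primer scores with plain mismatch counts, which may track reads better. Before switching pairs, test for excesses and deficits by group qPCR on the same extracts.
2. The qPCR group primers may miss soil lineages, especially if designed for gut Bacteroidetes. Check them against your abundant families, such as Chitinophagaceae, and change assay if they mismatch.
3. The qPCR ratio may be miscalibrated despite good efficiency. Run both assays on one linearised Bacteroidetes 16S clone, which should read 100%, and use it as their shared standard.

Do the two primer checks first, since they take minutes, then the qPCR. If it remains unclear, shotgun sequence a few extracts and profile their 16S reads.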